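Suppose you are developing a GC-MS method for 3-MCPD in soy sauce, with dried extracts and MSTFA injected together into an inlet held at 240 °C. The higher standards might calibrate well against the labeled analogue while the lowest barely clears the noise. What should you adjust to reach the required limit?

Try a cooler inlet first. For 3-MCPD in ethyl acetate or propylene carbonate, sandwich silylation gives more response near 100 °C than at 200–250 °C. Results are mixed across labs, so check with your own instrument and extract. Run a spiked extract in triplicate at 100, 150 and 250 °C. Compare absolute areas, because good calibration ratios can hide heavy losses. If cooling gives a larger, consistent peak, switch to the best setting and recalibrate. If it does not, keep the inlet hot and look for losses in sample preparation.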